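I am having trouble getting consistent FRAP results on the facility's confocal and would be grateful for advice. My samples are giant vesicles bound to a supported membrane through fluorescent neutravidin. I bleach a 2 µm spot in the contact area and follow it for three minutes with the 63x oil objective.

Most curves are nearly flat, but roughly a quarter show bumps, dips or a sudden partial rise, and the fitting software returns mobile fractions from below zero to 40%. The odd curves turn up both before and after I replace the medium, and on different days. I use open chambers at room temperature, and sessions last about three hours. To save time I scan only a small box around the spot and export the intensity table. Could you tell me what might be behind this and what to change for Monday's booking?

The flat curves are probably correct, because densely packed neutravidin bridging two membranes is nearly immobile. The odd ones most likely reflect movement, and fitting them gives meaningless mobile fractions. I would check these in order:

1. Focus drift makes the whole contact and surrounding bilayer change brightness together. Warm up the microscope for an hour, let each chamber settle for ten minutes and use focus lock. Without one, open the pinhole to about 2 Airy units.
2. Vesicle or stage movement brings unbleached protein into the spot, giving sudden rises. Clamp the chamber, bleach centrally in large, stationary contacts and register the images.
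3. Evaporation deflates vesicles and remodels contacts. Suspect it if odd curves increase with time since medium replacement, and use a lid regardless.

On Monday, the most useful change is to save images of the whole contact plus nearby bilayer, so you can see which is happening. Take ten prebleach frames, then one every two to three seconds. Subtract background and normalise to an unbleached part of the contact.

Include a run without bleaching, and bleach neutravidin on the free bilayer, where it should recover if the membrane is fluid. If stable contacts remain flat, report percentage recovery at three minutes instead of fitting.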